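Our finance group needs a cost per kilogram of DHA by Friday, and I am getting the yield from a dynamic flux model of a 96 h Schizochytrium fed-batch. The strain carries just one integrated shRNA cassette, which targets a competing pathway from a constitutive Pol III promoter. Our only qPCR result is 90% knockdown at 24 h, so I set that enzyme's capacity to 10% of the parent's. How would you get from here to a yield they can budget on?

Let that capacity rise first, or your DHA may look too cheap. Even with a steady promoter, Schizochytrium loses shRNA repression over a run, possibly for want of an amplifying RNA-dependent RNA polymerase. Supplying one restores around 20% at 96 h, which suggests provisionally lowering your final knockdown to 70%. Assuming that capacity tracks mRNA, ramp it from 10% at 24 h to 30% at 96 h, and cost that yield. Because the discount is uncertain, rerun with endpoints of 15% and 45%. If the budget decision changes, measure late mRNA before committing.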